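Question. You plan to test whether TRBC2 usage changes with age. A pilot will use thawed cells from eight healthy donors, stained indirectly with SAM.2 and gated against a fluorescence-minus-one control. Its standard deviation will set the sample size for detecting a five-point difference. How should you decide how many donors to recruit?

Model answer. The calculation treats variation in detected cells as variation in cells present. Wherever faint positives overlap background, however, uneven detection adds a spread of its own. SAM.2 can miss a different fraction of TRBC2+ cells in each donor, lowering the mean and inflating the standard deviation. You could recruit too many people and still measure the wrong quantity. The control shows only where background ends.

Anti-TRBC2 reagents can give different counts, and laboratories disagree about their performance, so test yours before the pilot. Add directly conjugated anti-TRBC1 (JOVI.1), ensure that the secondary recognises only its intended primary, and gate live, single CD3+TCRγδ− cells. Require two distinct clusters, with the TRBC2+ percentage within a few points of the TRBC1-negative percentage. If it falls short, try JX1.1, since normalising to single positives leaves bias. Calculate recruitment from the validated dual stain, with all αβ T cells as the denominator.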